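An antibody cocktail is meant to reveal which respiratory complexes a patient's cells lack. I read that with faulty mitochondrial ribosomes, its single marker for complex IV can stay normal while enzyme activity falls, possibly because a trickle of synthesis maintains that durable protein.

Similarly, sequencing soon after editing essential bacterial genes counts doomed variants as tolerated. Spare enzyme capacity probably postpones the damage, which emerges only with further growth. In both cases, something is still present, and gets credited with still working.

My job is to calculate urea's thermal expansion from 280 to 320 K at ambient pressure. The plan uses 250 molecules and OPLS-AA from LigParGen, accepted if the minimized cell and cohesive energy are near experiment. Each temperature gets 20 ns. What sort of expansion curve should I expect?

Cohesive energy is my lone antibody band, and minimization my premature sample. Both can pass without a working crystal, so I could publish the expansion of the wrong material.

The analogies can't tell me how it fails, but for urea that is known. I should expect a dense amorphous solid within 10 ns at 300 K, rather than just another polymorph. LigParGen's much stronger charges are probably responsible, and make it effectively a different force field from tabulated OPLS-AA.

I'll switch to the tabulated parameters, run at least 10 ns with independently scaled axes, and confirm the packing at every temperature before fitting any slope.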